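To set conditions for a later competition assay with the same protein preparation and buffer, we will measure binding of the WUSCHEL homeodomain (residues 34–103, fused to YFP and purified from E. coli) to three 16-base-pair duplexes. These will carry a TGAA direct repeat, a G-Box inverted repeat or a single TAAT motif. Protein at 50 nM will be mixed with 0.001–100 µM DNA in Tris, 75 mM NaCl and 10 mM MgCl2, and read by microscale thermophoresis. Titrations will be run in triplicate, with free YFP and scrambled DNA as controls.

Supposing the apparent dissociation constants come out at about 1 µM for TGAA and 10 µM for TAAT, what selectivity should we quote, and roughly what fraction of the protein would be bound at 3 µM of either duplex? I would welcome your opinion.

My first thought is about what the construct leaves out. Residues 34–103 lack regions of WUSCHEL that can contribute to dimerization, so the full protein might weigh repeated sites against single ones differently. That could matter for a claim about target choice in the plant. Here, though, the numbers will set up an assay with the same preparation in the same buffer. Whatever the truncation does is already contained in the measured constants and will apply equally in the competition assay, so it introduces no error for this purpose.

I also want to check whether a simple binding curve is adequate for calculating occupancy. With 50 nM protein, no more than 0.05 µM of the 3 µM DNA can be tied up, which is under 2%, so I can treat total DNA as free. The TGAA repeat may hold two homeodomains, making its apparent constant a blend of site number, intrinsic affinity and cooperativity. However, at 3 µM there are sixty duplexes per protein molecule, and I am interpolating within the measured range at the same protein concentration. It would take a visibly poor fit to move the estimate much, and the constant per duplex is the one you need for choosing duplex concentrations.

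The selectivity is then the ratio of the constants, 10/1, and the fraction of protein bound is the DNA concentration divided by the sum of that concentration and the constant. That gives me 3/(3 + 1) for TGAA and 3/(3 + 10) for TAAT.

I would quote about tenfold apparent selectivity for the TGAA duplex over the TAAT duplex, for this homeodomain–YFP fusion in this buffer. With each duplex added separately at 3 µM, expect roughly 75% of the protein bound with TGAA and 23% with TAAT. Occupancy differs only about threefold because TGAA is already approaching saturation, and these are sound figures for planning the competition.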